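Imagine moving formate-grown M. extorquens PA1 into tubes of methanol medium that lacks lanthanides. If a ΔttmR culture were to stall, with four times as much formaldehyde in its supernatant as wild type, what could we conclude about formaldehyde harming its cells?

External concentration equals net amount released ÷ medium volume. The internal pool instead reflects production minus consumption minus release. High release therefore needn't mean a large pool, and ΔttmR does release excess while remaining viable and normal inside.

Finding the pool requires lysing a pellet in a known volume and assaying its formaldehyde. Lysis dilutes the cells' contents, so internal concentration = lysate concentration × resuspension volume ÷ total cell volume.

Follow this quantity and colony counts through the lag, beside wild type. Blame toxicity only if the pool is raised and survival falls.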